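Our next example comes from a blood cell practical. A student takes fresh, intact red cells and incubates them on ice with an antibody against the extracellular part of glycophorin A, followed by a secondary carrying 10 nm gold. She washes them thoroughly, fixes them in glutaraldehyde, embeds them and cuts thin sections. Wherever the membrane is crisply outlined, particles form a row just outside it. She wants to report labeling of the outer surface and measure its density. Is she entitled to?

She is. You may remember that an immunogen can be a poor guide when antibodies are applied to tissue that has already been fixed and opened up. The Kv4.2 antibody K57/1 was raised against an extracellular loop, yet it labels the cytoplasmic side in aldehyde-fixed rodent amygdala, for reasons nobody has established. In preparations like that, both sides are accessible, and you have to find out which one is labeled.

Now look at the order of our student's steps. Both antibodies met intact cells, and the excess was washed away before any fixative arrived. Neither an antibody nor a gold conjugate crosses an intact red cell membrane. Only the outside was available for binding, and that is where she sees particles.

So she proceeds in the usual way. She selects cleanly cross-sectioned membrane, counts the gold along its outer edge and divides by the membrane length. She subtracts the background from her routine isotype control and reports surface labeling in particles per micrometer. Her drawing should show the gold outside the cell.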